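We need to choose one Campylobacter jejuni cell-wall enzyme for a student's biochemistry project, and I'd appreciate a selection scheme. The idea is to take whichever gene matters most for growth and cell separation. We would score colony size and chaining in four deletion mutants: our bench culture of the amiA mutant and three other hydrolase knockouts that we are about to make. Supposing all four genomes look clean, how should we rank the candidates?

Most people would plate all four current cultures together and rank the defects. That risks placing AmiA too low. Its deletion mutant grows faster and loses its most extreme chains as it is maintained on plates, without any suppressor showing up in the sequence. Although this is known only from descriptive observations in strain 81-176, it is reason enough to avoid ranking an old culture against new ones. Treat the stability of the other three as an open question.

Find your least-passaged amiA isolate, or try remaking it with the other knockouts if only the bench culture survives. Track transfers for all four. Score each at its earliest usable passage against wild type, using 24-hour microaerobic Mueller-Hinton plates, and include clumped cells when looking for the longest chains. Repeat five passages later and list those scores beside the first.

Expect amiA to look less impaired in the second round, and don't demote it for that. Give the student the enzyme whose deletion causes the greatest defect in the earliest isolates.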